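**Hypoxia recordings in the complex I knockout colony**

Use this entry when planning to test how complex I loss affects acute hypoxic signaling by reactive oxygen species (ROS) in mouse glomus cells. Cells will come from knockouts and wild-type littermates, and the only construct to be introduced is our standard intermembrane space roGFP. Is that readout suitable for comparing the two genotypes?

1. Confirm the genotypes and constructs. An additional matrix recording is needed when judging whether a replacement enzyme restores normal signaling, since NDI1 makes the matrix signal rise in hypoxia while the intermembrane response looks normal. These cells have no replacement enzyme, and the matrix signal falls in both genotypes.

2. Express the intermembrane probe in both groups. The hypoxic rise in this compartment is lost or much reduced in the knockout, so this is where the genotypes separate.

3. Record the 400/484 nm excitation ratio at rest, under hypoxia and on return to normal oxygen. Oxidation raises the ratio, and the recovery period helps distinguish a response from drift.

4. Apply 0.1 mM hydrogen peroxide at the end, and exclude cells that fail to respond. A knockout's flat trace is meaningful only when its probe is working.

5. Calculate each cell's change from baseline and average by mouse, since cells from one animal are not independent. Report the difference between genotypes using the standard intermembrane readout.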